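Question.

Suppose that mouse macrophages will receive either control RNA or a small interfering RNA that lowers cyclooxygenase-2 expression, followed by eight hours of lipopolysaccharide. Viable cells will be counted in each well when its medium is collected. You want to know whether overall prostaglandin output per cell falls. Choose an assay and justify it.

Model answer. Transfection might kill cells, but the viable counts allow for that. The subtler issue is that an antibody faces a family of similar molecules, and may report their sum under one name. In activated macrophage medium, a prostaglandin E2 (PGE2) ELISA can exceed mass spectrometry, probably by detecting related lipids. Reports conflict, so absolute values need checking.

That error misleads when PGE2 itself must be quantified, or when synthesis shifts between prostaglandins. This question concerns the direction of overall output after their shared upstream enzyme is reduced, and the ELISA follows such changes.

Use an ordinary PGE2 ELISA, with samples diluted into its working range. Normalise to viable cells, compare independent cultures, and report the result as a relative change in prostaglandin output.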